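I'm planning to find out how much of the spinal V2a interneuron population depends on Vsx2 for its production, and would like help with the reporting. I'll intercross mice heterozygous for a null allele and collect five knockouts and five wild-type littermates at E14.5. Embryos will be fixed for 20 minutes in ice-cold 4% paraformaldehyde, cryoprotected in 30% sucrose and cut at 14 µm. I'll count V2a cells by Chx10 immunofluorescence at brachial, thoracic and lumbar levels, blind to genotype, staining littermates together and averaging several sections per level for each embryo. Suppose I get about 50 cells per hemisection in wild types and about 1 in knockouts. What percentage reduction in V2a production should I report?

The arithmetic gives (50 − 1)/50, or 98%, but its meaning depends on whether a V2a cell could be detected in a knockout. Chx10 is the protein encoded by Vsx2. A null allele therefore removes the antigen used for counting, whether or not the cells are produced.

Two extremes can be set side by side. If V2a production fails completely, a hemisection contains no V2a cells and the count is about zero. If production is normal, it contains about 50 cells without Chx10, and the count is again about zero. The assay is at its floor across the entire range of possible answers. Lingering protein cannot help, because homozygous null cells never make any. The one remaining cell per hemisection is more likely background or cross-reactivity than a spared 2% of the population.

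Timing adds a second difficulty. V2a cells are born at roughly E10–E12.5, leaving about two to four days before collection for them to die or change identity. Even a valid count at E14.5 would combine production, survival and maintenance of fate. Since Chx10 appears around or after cell cycle exit, cells could well be born in normal numbers and then be misspecified.

No percentage reduction in V2a production should be reported from these data. They show about 98% fewer Chx10-immunoreactive cells, which confirms loss of the protein. Measuring production requires a label that survives the deletion, ideally a knock-in reporter or Cre lineage trace at the Vsx2 locus, comparing heterozygotes and nulls with equal reporter dosage. Sox14 in situ hybridisation and Lhx3 staining with motor neuron markers excluded would help, although their expression may itself depend on Vsx2. Counts at about E11.5 and E14.5, together with Hb9, Gata3 and cleaved caspase-3, would help distinguish failed production from conversion or death.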